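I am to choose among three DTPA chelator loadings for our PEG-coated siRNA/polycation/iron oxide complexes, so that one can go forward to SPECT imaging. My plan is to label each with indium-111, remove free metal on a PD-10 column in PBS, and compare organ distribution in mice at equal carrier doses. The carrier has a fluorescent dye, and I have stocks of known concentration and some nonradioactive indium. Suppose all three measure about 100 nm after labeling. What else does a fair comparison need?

A hasty ranking could credit DTPA loading with differences that really come from injected particle size or dose. On one PEG-coated iron oxide platform labeled with nonradioactive indium, complexes of about 100 nm emerge from a PD-10 in PBS accompanied by micron-scale aggregates. Injected aggregates can lodge in lung capillaries, so I could end up rejecting a good formulation. Neither my earlier sizing nor a high radiochemical purity would warn me.

I can't assume that all three loadings behave alike. I'll first label a batch of each with nonradioactive indium and split it, desalting half and leaving half in labeling buffer. I'll compare the unfiltered halves by dynamic light scattering at the same concentration and elapsed time, since dilution or waiting might also produce aggregates. A large peak confined to the desalted half implicates my desalting step, through either resin or buffer.

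For the imaging batches, I'll pool the particle fractions and pass each pool through a sterile 0.22 µm PVDF membrane. The main population is well below that pore size. On the known platform, this removes the large particles and leaves one population near 80 nm, at a cost of about a fifth of the material at the filter.

Next I need actual concentrations. The whole workup can leave the product around twentyfold more dilute than stock, depending on my volumes and pooling. I'll read each filtrate's fluorescence against a calibration curve made from that same formulation. This measures carrier, which is what I want to match, though it would miss selective siRNA loss.

Each injection volume is then the dose per kilogram times the mouse's mass in kilograms, divided by that filtrate's concentration. I'll confirm that the volume is within our animal protocol and holds enough activity for SPECT. I will rank the loadings on scans of filtered material given at equal, measured doses.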